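CLR03 lacks the binding arms of the molecular tweezer CLR01, yet for unknown reasons it harms serum-free fibroblasts at doses where CLR01 doesn't. Used as the inactive control, it lowers the signal itself, and real inhibition looks feeble.

My other reading concerned a protein complex that splicing leaves on RNA. Messages that are never spliced seem perfect negatives, but its subunits bind them weakly, so dividing by them erases real enrichment. Both references do some of what they're supposed to lack.

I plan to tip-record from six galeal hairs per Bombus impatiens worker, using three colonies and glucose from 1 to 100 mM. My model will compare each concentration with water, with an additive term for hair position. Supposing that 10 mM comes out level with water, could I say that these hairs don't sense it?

I'd be equating "same as the reference" with "nothing", which fails whenever the reference is active. Water may be my CLR03. In B. terrestris, hairs 4–6 from the tip fire more to water than hairs 1–3, and sorting can't distinguish those spikes from the sugar neuron's. Solutes suppress that firing, so spikes gained could cancel spikes lost, and I'd overlook real detection. My position term wouldn't help, because it assumes a constant offset.

For B. impatiens this is only a suspicion. Having no substitute solvent, I'll test water at all six positions and run lactose to see whether the background falls. Then, before looking at glucose, I'll commit to the same quiet hairs in every bee, 1–3 if the pattern carries over.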